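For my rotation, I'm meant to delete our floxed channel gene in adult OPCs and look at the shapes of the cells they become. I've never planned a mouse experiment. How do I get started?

Start by asking your supervisor and colony manager which mice already exist, and what training and protocol approval you need. Breeding from scratch takes six months or more, longer than most rotations.

You want mice carrying Pdgfra-CreERT2 (Rivers), two floxed copies of your gene and a membrane reporter such as Tau-mGFP, which reveals some OPCs, new oligodendrocytes and their sheaths. Check the driver's provenance, because with Tau-mGFP the similarly named BAC Pdgfra-CreER (Kang) can give widespread GFP that hides individual cells. Controls get the same Cre, reporter and tamoxifen, but have wild-type channel alleles.

A reasonable pilot is three or four mice per genotype, given tamoxifen at eight weeks (75 mg/kg daily for five days) and perfused four weeks later. Include oil-treated and Cre-negative mice, and check that single cells are resolvable. Trace sheath number and length blind, treating each mouse as one sample.

Confirm deletion in sorted cells or by staining, since GFP doesn't guarantee it and this driver may reach only half of OPCs or fewer, diluting a phenotype. Practice tracing on spare tissue while you wait.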